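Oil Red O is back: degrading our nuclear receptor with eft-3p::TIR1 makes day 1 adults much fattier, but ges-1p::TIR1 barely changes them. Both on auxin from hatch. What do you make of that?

The receptor probably acts outside the intestine to control fat storage. I'd look at the hypodermis, neurons and germ line, all of which influence intestinal fat, guided by where your receptor is expressed. Although meant to be somatic, eft-3p::TIR1 can also deplete germline protein with auxin from hatch. This doesn't happen in every setup, so if germ cells express your receptor, measure it there against tagged worms without TIR1.

Before ruling out the intestine, check that ges-1p::TIR1 really clears the protein. Image the tag in intestinal nuclei in both lines, in larvae and day 1 adults, since a little residual receptor may be enough. If depletion is incomplete, try 4 mM auxin or another intestinal driver. Also stain both TIR1-only strains with and without auxin, plus the degron strains on vehicle, because auxin-independent degradation could have raised the ges-1p baseline and hidden a change.

The other real possibility is that the fat is secondary to altered development or reproduction, as worms making few eggs accumulate lipid and yolk. Compare staging and embryo counts, and stain at L4. Extra fat that early argues against a simple yolk backlog, while starting auxin at L4 tests for an adult role.

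If those checks hold, try hypodermal (col-10p or dpy-7p) and neuronal (rgef-1p) TIR1 alongside eft-3p, adding germline (sun-1p) TIR1 if the receptor is present there. Quantify about 30 worms per group blind in three replicates. Stain each replicate together with one batch of freshly filtered dye, as intensity varies between batches. If no single driver reproduces the effect, combine them, including ges-1p, since the receptor may act redundantly across tissues.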